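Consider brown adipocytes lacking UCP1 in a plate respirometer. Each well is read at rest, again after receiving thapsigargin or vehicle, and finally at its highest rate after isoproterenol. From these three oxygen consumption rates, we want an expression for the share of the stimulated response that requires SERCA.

Usually one subtracts the reading just before stimulation, but that reading includes any respiration the drug itself provoked. Call the successive rates B, D and P. Then:

P − D = (P − B) − (D − B).

Every unit that thapsigargin adds at rest therefore disappears from the apparent response, even when P is unchanged. Subtracting inhibitor-only wells removes the same term. Restoring it leaves P − B, so, using group means:

Sensitive fraction = 1 − (P − B)drug / (P − B)vehicle.

Dependence becomes plausible only when this fraction is convincingly positive and toxicity is excluded.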